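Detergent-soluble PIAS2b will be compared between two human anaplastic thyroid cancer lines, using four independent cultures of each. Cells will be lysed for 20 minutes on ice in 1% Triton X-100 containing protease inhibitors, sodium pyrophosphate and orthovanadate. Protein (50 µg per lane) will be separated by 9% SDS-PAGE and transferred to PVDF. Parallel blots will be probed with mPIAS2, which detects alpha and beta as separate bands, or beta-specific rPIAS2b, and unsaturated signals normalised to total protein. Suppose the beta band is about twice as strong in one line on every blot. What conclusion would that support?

Because the lysis buffer contains pyrophosphate and orthovanadate, phosphorylated forms of PIAS2b should be at least partly preserved. If rPIAS2b bound mainly to one of them, its signal could differ between two lines that contain the same amount of protein. That explanation predicts a disagreement between the antibodies, with rPIAS2b showing a twofold difference and the beta band on the mPIAS2 blots staying roughly level.

Here the difference appears on every blot, including those probed with mPIAS2. That antibody recognises a region shared with alpha, whereas rPIAS2b must recognise a feature specific to beta. For phosphorylation to account for the result, two different epitopes would both have to depend on it and change in the same direction by about the same factor. That is too unlikely to affect the interpretation, and phosphatase treatment of the lysates is not needed.

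For each antibody, the beta signal will be normalised to total protein in its lane, and the ratio between lines will be reported with a confidence interval. The four independent cultures per line will count as the replicates, with the parallel blots serving as confirmation on the same samples. Unsaturated signals and total-protein normalisation make an approximately twofold difference measurable without assuming that a housekeeping protein is equally abundant in both lines. The alpha band on the mPIAS2 blots will be quantified in the same way to show whether the difference is confined to beta or shared by both isoforms. All values will refer to the Triton-soluble fraction, which is the pool this comparison sets out to measure.

The result will support the conclusion that one line contains about twice as much detergent-soluble PIAS2b per unit of extracted protein as the other under these culture conditions.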